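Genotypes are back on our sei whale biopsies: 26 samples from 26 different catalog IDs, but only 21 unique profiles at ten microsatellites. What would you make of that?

Most likely you've sampled some whales twice under different catalog IDs, which is easy with subtly marked sei whales. I'd check three things.

- Compare photographs for each matching set, looking for opposite sides, poor images or changed marks. Include sharp frames rejected for angle or a hidden fin, since sunken cookiecutter scars can show better obliquely and may link the IDs. Confirm that the darted whale was the one photographed.
- Check for sample mix-ups, especially if matches were collected together or sat in adjacent wells. Re-extract from the original tissue wherever the photographs clearly show different whales.
- Ask the lab for the probability of identity among siblings. Below about 0.01, chance matches are unlikely, but missing or uninformative loci would justify adding markers. Sex and mitochondrial haplotype should also agree.

If those hold, treat them as 21 whales and merge the IDs, keeping the old numbers as aliases. Also inspect profiles differing at only one or two loci, since genotyping errors can hide further duplicates.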